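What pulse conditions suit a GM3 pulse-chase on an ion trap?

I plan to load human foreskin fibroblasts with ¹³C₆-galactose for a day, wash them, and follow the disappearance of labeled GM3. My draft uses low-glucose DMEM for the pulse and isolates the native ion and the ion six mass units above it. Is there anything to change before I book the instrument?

Pulse in regular 25 mM glucose DMEM with 2.5 mM tracer. Although less glucose should mean less dilution, reducing or omitting it reportedly weakens labeling considerably, perhaps because synthesis slows. The evidence is slim, so before using less, compare 0, 5 and 25 mM for 24 hours at equal tracer, reading both labeled fraction and amount per milligram of protein.

Also isolate M+12, which lies 12.04 above the singly charged native ion. Epimerization lets the label reach GM3's glucose as well as its galactose, so your present windows would miss most of the labeled pool.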